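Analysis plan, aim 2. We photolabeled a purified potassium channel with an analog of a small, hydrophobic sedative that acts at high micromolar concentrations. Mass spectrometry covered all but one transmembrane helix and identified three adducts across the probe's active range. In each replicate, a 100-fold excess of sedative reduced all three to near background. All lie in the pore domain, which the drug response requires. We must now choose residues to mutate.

We will select sites by protection, in the standard way. That criterion can lose real sites when an adduct persists in the presence of a weak parent, possibly because the probe binds more tightly or both molecules fit in one pocket. A persistent adduct would remain unresolved and need ranking by saturation and independent evidence. Here, every adduct was protected. The filter discards nothing, so all three sites advance without additional ranking experiments.

We will dock the probe and the sedative near each adduct, using the channel conformation that the sedative stabilizes. The search will extend one or two helical turns from each labeled residue, since the reactive group may attach outside the sedative's own pocket.

Residues lining each pocket will then be substituted individually. For every mutant, we will record both baseline gating and the sedative concentration-response curve, so that a generally impaired channel is not mistaken for one with an altered drug site. The helix without peptide coverage will be reported as untested.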